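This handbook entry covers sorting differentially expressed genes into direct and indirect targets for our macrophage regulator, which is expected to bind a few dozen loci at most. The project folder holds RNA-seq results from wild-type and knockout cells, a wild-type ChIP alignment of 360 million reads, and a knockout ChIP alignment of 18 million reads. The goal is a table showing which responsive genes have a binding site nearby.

1. Draw five random 5% ChIP subsets before deduplication. MACS2's own scaling is no substitute and can miss half the sites, making direct targets look indirect.
2. Call each against the knockout at q = 0.05. Compare a full-library call, since evidence for this loss is thin.
3. Check completeness by rerunning the subsets with `-p 0.001 --scale-to large --nomodel --extsize L` (L is fragment length).
4. Remove noise by retaining peaks that consistently pass an irreproducible discovery rate of 0.01 across pairs.
5. Assign genes once the strict and filtered lists agree, varying subset depth if necessary.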